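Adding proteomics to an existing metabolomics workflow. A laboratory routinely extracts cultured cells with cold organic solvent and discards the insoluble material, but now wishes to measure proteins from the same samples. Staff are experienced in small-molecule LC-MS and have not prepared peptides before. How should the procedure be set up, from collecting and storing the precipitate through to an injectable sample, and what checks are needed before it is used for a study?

Keep the extraction unchanged and digest the pellet by SP3 bead cleanup. Centrifuge at 16,000 g for 10 minutes at 4 °C, remove the extract and store pellets at −80 °C. Avoid overdrying, which hinders dissolution.

Sonicate in 2% SDS, 50 mM TEAB, pH 8.5, and quantify by BCA. Heat 20 µg with 10 mM TCEP and 40 mM chloroacetamide (95 °C, 5 minutes). Bind to 200 µg of carboxylate beads in 70% acetonitrile and wash three times with 80% ethanol. Digest overnight at 37 °C in TEAB with 0.4 µg trypsin. Acidify, desalt, dry and redissolve in 0.1% formic acid, injecting about 500 ng for nanoflow. S-Trap columns are a simpler, costlier alternative.

Before the study, compare five replicate pellets with directly lysed cells, including a blank and commercial HeLa digest. Aim for similar identifications, median CVs below 20% and missed cleavages below 20%. The first two matter most, since cleavage can look excellent while protein remains in the pellet or on the beads.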